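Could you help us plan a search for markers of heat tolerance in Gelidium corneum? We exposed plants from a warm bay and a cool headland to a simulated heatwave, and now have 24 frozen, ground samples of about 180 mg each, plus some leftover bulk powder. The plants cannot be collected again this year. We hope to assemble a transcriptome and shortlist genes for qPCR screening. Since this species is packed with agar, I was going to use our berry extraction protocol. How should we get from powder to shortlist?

Settle the extraction first, because scarce or broken RNA will fragment your assembly and can mimic expression differences. If the berry protocol uses CTAB and lithium chloride, set it aside. That chemistry pays off chiefly in phenolic-rich browns. With an agar-producing red, a guanidine lysate purified on silica should give at least about four times the RNA, usually more intact, probably because RNases are stopped quickly and there is less handling.

1. Practise on three portions of the bulk powder, as the evidence across species is thin. Use a standard plant column kit with guanidine buffer. You do not need a special polysaccharide version.
2. Lyse the powder before it thaws, clear it by centrifugation, add ethanol, and bind, wash and elute. Include DNase treatment.
3. Require enough RNA for both libraries and qPCR, with 28S/18S of 1.0 or above.
4. Extract the real samples identically, mixing sites and treatments within batches.
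5. Sequence, assemble and test for genes whose heat response differs by site. Confirm the strongest candidates by qPCR in independent plants.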